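A neuroscientist would naturally trust two inhibitors that tell one story. From my reading, though, both can attribute a calcium rise to internal stores while missing entry through surface channels. Both effects are imaged in cell bodies, and the entry probably occurs on dendrites. I take from this that two tests made from one vantage point can share an error, however well they agree.

Now I need to think about the cycling job.

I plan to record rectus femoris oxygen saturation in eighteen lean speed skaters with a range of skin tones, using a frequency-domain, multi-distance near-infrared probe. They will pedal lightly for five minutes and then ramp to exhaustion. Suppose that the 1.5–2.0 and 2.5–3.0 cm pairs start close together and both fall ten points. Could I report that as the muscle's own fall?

My pairs are the two inhibitors, and their vantage point is the skin surface, above a layer of fat. Skin tone should matter little, because a thin absorber barely alters the slope of log amplitude against distance. Fat, however, lies within both sampled volumes. It looks like muscle at rest and changes less during work, so ten points would probably be an underestimate.

I couldn't claim little dilution from that match, even in skaters. The neuroscientist can turn to a direct uptake assay, but I have no muscle-only reference, so I can only look for signs. I'll measure fat thickness at every probe site, fit each pair's fall against it, and see whether total hemoglobin is higher at the longer pair. A flat fit in so few people would be inconclusive. If the falls shrink as thickness rises, I'll report the ten points as probably attenuated by an unknown amount.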